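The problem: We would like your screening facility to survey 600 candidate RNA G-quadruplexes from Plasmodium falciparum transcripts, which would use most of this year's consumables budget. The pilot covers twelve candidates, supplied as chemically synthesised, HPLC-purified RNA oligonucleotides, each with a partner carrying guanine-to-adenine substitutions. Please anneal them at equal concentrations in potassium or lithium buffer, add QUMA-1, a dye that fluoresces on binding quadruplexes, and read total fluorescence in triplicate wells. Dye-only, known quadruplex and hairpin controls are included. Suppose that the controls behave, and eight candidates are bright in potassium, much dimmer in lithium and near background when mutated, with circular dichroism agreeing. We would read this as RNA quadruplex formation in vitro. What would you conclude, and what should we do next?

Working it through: Before committing your budget, I would ask whether anything other than an RNA quadruplex could produce that whole pattern.

The dye might bind these RNAs nonspecifically, perhaps favouring the A- and U-rich sequence typical of Plasmodium. That would not readily explain both the potassium preference and the loss of signal when guanines are replaced. The substitutions could disrupt some other fold, but hairpins and duplexes generally discriminate little between potassium and lithium, and your hairpin control behaves. A direct salt effect on fluorescence is addressed by the dye-only wells and would not explain the circular dichroism.

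Contaminating DNA or stray transcription products could matter with enzymatically made RNA. Yours is chemically synthesised and HPLC-purified, so there is no template to carry over, and equal concentrations make loading an implausible explanation.

QUMA-1 could also stabilise the structure it reports. However, circular dichroism, assuming the usual measurement without dye, shows that the RNA folds unaided. Its spectrum alone can resemble that of ordinary helical RNA, but agreement with the cation and mutation effects largely removes that ambiguity. Some quadruplexes might assemble from several strands, which total fluorescence cannot reveal. That would matter for a claim about folding within a single transcript, but they would still be RNA quadruplexes formed in vitro, which is all you propose to say.

Finally, the four remaining candidates could suggest an insensitive assay. Some failures are expected among predictions, though, and eight clear positives with working controls show a usable signal range. Those four are simply undetected under these conditions. Twelve candidates give only a rough idea of the eventual hit rate, but the survey does not need a precise forecast to be worthwhile.

I would conclude, with high confidence, that the eight candidates form RNA quadruplexes in vitro under your potassium conditions. The alternatives either conflict with the pilot or concern claims you are not making. We should proceed with the 600 candidates, using the same RNA preparation, comparisons and controls.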